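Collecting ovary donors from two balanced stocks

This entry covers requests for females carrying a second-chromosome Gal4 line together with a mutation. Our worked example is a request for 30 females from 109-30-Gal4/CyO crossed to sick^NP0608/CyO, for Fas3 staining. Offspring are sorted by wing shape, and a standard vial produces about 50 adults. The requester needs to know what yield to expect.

1. Look up the driver's host gene first, because an enhancer trap can be a mutant allele. Here, 109-30-Gal4 lies in *sickie* (*sick*), so enter it as a *sick* mutant on the cross sheet.
2. Check complementation before quoting a ratio. The familiar one third requires full viability. This driver fails to complement lethal sick^NP0608, so quote approximately zero straight-winged adults.
3. Pilot doubtful combinations. The reported result covers only this allele and gives no counts. Zero straight wings among n adults sets an approximate 95% upper limit of 3/n.
4. Expand only crosses whose desired class survives. At viability v relative to curly siblings, its fraction is f = v/(2 + v), and 30 females require 60/(50f) vials. As v approaches zero, no practical number suffices.
5. Return the example request for redesign. Offer the driver crossed to a reporter for expression, or adult-restricted RNAi for gene function, since both avoid the lethal pairing.
6. Include the driver in controls, so that its effect on *sick* is shared between groups.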